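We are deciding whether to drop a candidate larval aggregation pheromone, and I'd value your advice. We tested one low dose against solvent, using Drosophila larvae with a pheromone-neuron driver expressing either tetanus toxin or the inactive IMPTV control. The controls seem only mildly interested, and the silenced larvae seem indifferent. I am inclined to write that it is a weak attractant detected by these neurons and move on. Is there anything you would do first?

Keep the candidate until you have tested larvae that express neither toxin. IMPTV can itself reduce attraction to dilute pheromones, so your controls may be partly impaired. At present, normal attraction is unmeasured and could be higher.

1. Make background-matched larvae carrying UAS-TNT and your driver's empty landing site. Run a dose series with them, including low doses, and choose your working dose.
2. Test them together with fresh IMPTV, active-toxin and driver-only groups.
3. Score every plate as (candidate time − solvent time)/total time, and compare genotypes using Tukey confidence intervals.
4. Judge the compound's strength from the non-expressing larvae. Their lead over IMPTV is the loss without cleavage. IMPTV's lead over active toxin is the loss from synaptic block, if expression is comparable.

If IMPTV lands in the middle, silencing contributes, although some of the deficit may be nonspecific. In that case, check UAS-IMPTV without the driver and try another silencer. If the non-expressing larvae also respond only mildly across doses, you have grounds to call the attractant weak.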